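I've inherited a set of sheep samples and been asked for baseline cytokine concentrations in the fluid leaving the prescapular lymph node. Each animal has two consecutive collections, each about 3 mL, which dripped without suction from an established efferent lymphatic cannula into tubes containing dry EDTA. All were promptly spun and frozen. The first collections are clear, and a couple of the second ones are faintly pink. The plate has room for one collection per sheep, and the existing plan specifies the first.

Is there any reason to change the plan? I would question taking the earliest, clearest tube if these were needle washes from a node punctured without suction. Those contain microliters of material diluted about a hundredfold, and the first puncture may yield too little protein for a dependable profile. In that setting I would lean toward the initial wash of the second puncture, on admittedly modest evidence, and check it against blood diluted the same way.

These tubes hold milliliters of lymph that flowed from a cannula. Nothing was washed out of a needle, and the node wasn't punctured between collections. I therefore have no reason to expect better recovery in the second tube, and no flush dilution to match with a blood control.

I'll use the first collection from every sheep as planned. I'll thaw the aliquots on ice, confirm dilution linearity and spike recovery in lymph, and run duplicates against the standard curve. After correcting for any assay dilution, I'll report concentrations per milliliter of lymph. The second collections can stay frozen as backups.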